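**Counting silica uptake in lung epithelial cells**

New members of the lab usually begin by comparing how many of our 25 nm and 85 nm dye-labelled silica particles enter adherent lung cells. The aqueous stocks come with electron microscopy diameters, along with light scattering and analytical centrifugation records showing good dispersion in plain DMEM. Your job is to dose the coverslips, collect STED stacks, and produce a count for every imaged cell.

Always prepare counting experiments in medium containing serum, and judge dispersion by looking at exposed cells. Our stock records cannot show what happens at a membrane, where silica in plain DMEM can gather into clumps micrometres across.

1. **Dilute the stock freshly into DMEM with 10% fetal bovine serum.** This step decides whether you can count at all. Large clumps saturate the photodiodes, dimming the laser makes single particles disappear, and watershed cannot divide a signal without intensity dips. Serum proteins probably help by coating the silica.

2. **Aim for 9 × 10¹⁰ particles/mL.** Calculate N = C/(ρπd³/6) from mass concentration C, density ρ of 1.8 g/cm³, and electron microscopy diameter d. Use roughly 1.2 µg/mL for 25 nm and 50 µg/mL for 85 nm. Equal masses would supply very unequal numbers.

3. **Replace the medium with 1 mL per well of a 12-well plate.** Keep this volume constant, since liquid depth affects delivery. After five hours in the CO₂ incubator at 37 °C, wash twice and fix.

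4. **Inspect one coverslip first.** Look for separate spots, typically a few hundred per cell. Reduce the dose if you see large surface clumps, because concentrated silica can agglomerate even in serum. Repeat this check with any new cell line or coating, as experience beyond one lung line is lacking.

5. **Record whole cells with 30 nm pixels and 130 nm steps.** Deconvolve, threshold by Otsu's method, and apply watershed. Keep only objects completely inside the filled membrane outline, which excludes surface material.

6. **List objects and estimated particles separately.** One spot can hide several particles. For an agglomerate of width w, give w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere as a rough range. State that serum was present, since uptake without it may be higher.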